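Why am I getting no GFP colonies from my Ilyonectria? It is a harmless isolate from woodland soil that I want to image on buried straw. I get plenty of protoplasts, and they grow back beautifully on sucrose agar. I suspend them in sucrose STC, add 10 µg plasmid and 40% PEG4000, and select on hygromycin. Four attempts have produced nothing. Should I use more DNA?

Try 200 g/L mannitol in both the STC and the 40% PEG4000 first. Good regrowth on sucrose says little about transformation in it. In Ilyonectria, mannitol can raise yields tens of times, or be the only sugar that works. It is almost saturated, so dissolve it warm and watch for crystals. Few isolates have been examined, so check yours by crossing mannitol, sorbitol and sucrose with 20%, 40% and 60% PEG in triplicate. Keep protoplasts, DNA and plates constant, and judge by transformant numbers.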